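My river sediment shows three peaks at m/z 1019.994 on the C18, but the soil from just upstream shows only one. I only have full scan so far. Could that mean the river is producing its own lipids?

It could, but that mass fits both brGDGT-1b and bridged brGMGT-1a isomers, and the extra peaks might have washed in from elsewhere. On C18, brGMGT-1a can give a double peak within a minute after brGDGT-1a, so your three could be that pair plus 1b. Check their positions, though spacing may vary by method.

1. Rerun both extracts at similar brGDGT-1a loading with a blank between them, since the soil's other peaks may simply be below detection.
2. Run MS/MS on each 1020.0 peak. Ordinary 1b gives strong fragments from losing one alkyl chain, whereas bridged compounds mainly lose water and small glycerol pieces.
3. Compare the overall distributions in your existing scans. More cyclised or hexamethylated brGDGTs in the sediment would support aquatic production.
4. Sample more catchment soils, especially peat and eroding banks, plus suspended particles.

If the peaks remain unique to the river, finding their intact polar forms in fresh sediment would make a much stronger case.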